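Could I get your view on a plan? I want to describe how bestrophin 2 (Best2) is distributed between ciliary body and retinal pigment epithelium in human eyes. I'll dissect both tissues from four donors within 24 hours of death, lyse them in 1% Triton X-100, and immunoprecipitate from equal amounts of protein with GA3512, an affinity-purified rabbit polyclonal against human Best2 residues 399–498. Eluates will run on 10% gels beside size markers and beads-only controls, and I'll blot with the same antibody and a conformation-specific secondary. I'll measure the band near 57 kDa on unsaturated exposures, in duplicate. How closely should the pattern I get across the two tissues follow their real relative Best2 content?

Let's start with what immunoprecipitation and blotting rely on. They work best on something like a cultured cell lysate, where the protein is intact, dissolves readily and is the only thing the antibody sees at that size. We have a membrane channel in pigmented postmortem tissue, with related proteins nearby, so we should check whether those conditions carry over.

The relatives come first, because retinal pigment epithelium is rich in Best1, and using one antibody twice gives us no independent check of identity. However, bestrophins are conserved mainly across their first 360 or so residues, and 399–498 lies in the divergent C-terminal tail. Full-length Best1 is also about 68 kDa and Best3 about 76 kDa, both separable from 57 kDa on a 10% gel. To be misled, we would need appreciable cross-reaction together with a fragment or isoform of just the right size, which is unlikely.

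Next we have the rabbit heavy chain, at roughly 50–55 kDa. It could swamp our band with an ordinary secondary, but the conformation-specific one largely ignores it, provided we fully reduce and denature the eluates.

Finally, does Best2 come out of both tissues comparably? Triton at 1% generally solubilises bestrophins, pigment granules mostly pellet on clearing, and both tissues from each donor share a postmortem interval. Unequal recovery could blur a small difference, but reversing a strong contrast would take a severalfold selective loss, which we have no particular reason to expect.

So, with antibody in excess, we should get a pattern that follows real relative Best2 content well, at a semiquantitative level. Most likely we will see a clear band in ciliary body and little or none in retinal pigment epithelium. We should report it per unit of extracted protein, since ciliary body includes muscle and stroma, and describe an empty lane as below detection.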